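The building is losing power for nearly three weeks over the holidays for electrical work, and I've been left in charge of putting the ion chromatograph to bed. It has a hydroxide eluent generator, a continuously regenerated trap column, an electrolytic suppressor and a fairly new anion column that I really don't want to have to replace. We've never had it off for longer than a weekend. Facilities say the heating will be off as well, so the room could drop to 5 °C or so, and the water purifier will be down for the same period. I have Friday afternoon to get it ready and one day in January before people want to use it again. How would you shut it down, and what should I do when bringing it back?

Three weeks at 5 °C should do no harm, provided nothing dries out or freezes. I would take the column, guard, suppressor and generator cartridge somewhere heated in case it gets colder than promised. Before Friday, check their manuals and make up the column's storage solution, which is often 100 mM sodium borate for hydroxide columns.

On Friday, run a standard and save the chromatogram, pressure and background conductivity for comparison. Back up the computer and collect fresh ultrapure water for the flushing. Switch off the generator, trap and suppressor currents, since these must never be powered without flow. With the generator, trap and suppressor bypassed, pump storage solution through the guard and column to waste for about 15 minutes, then remove and plug both. If the manual specifies eluent for storage, simply remove them at the end of a normal run.

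Rinse the pump and lines thoroughly with water, then reconnect the other components, leaving a union in place of the columns. Flush with water for about 10 minutes with the currents off, including the regenerant channels. Plug every port on the suppressor and trap so they stay wet, and store the cartridge as its manual directs. Rinse the autosampler and seal wash, empty the bottles and waste, cap the lines and unplug everything.

In January, get the heating and purifier on first, ideally the day before. Let the instrument warm up before powering it, to avoid condensation, and discard the first several litres of water, waiting for 18.2 MΩ·cm. Prime the pump, rehydrate the suppressor and trap as their manuals describe, and reopen the cartridge vent if you closed it. Establish flow before starting the generator and trap, flush the column to waste with eluent for 30 minutes, then connect and power the suppressor.

Check for leaks, allow two or three hours to settle, and compare a fresh standard with Friday's before recalibrating. A high background at first is normal and usually clears with overnight running.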